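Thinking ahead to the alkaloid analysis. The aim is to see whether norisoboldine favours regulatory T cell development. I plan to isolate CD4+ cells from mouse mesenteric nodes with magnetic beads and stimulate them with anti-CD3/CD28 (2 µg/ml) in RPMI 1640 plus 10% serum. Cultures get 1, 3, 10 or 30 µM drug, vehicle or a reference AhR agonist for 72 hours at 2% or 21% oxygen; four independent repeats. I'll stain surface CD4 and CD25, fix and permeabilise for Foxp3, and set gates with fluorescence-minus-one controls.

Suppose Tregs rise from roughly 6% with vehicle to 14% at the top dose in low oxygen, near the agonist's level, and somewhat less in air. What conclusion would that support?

Let's walk through what touches these cells. The beads give us total CD4 cells, including some existing Tregs. Anti-CD3/CD28 induces CD25 on conventional cells too, but Foxp3 separates them well in mice. Serum supplies some TGF-β, and the medium can supply weak AhR ligands, but both are shared with the vehicle wells, as are the solvent, plastic and fixation. None of these should create a drug-specific rise by itself.

What else might the drug do? It could kill conventional cells, leaving Tregs overrepresented. Going from 6 Tregs per 94 other cells to 14 per 86 would require losing roughly 60% of the others while sparing every Treg. Equal killing would change nothing. That is a large, selective loss, likely to be obvious in cell yield and scatter, and we have no particular reason to expect it at these doses. Slower conventional-cell proliferation could contribute more quietly, so counts and a fixable viability dye would help define the mechanism. Still, reaching about the reference agonist's level fits an ordinary regulatory response.

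Could the alkaloid itself look like Foxp3 staining? Its ring system absorbs mainly in the ultraviolet, and we wash, fix and permeabilise before reading it with the usual visible lasers. Carryover would have to create a distinct bright population amounting to 8% of the cells, which is unlikely. Fluorescence-minus-one samples from treated cells would expose it.

So we can take the result as support for norisoboldine favouring Tregs in activated mouse CD4 cultures, raising their frequency about 2.3-fold at 30 µM in low oxygen. The effect appears somewhat weaker in air, provided we compare each oxygen level with its own vehicle. Resembling the agonist is consistent with AhR involvement, though establishing that would take an antagonist or knockout. Claiming new differentiation specifically would need naive starting cells, and claiming suppressive function would need a suppression assay.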